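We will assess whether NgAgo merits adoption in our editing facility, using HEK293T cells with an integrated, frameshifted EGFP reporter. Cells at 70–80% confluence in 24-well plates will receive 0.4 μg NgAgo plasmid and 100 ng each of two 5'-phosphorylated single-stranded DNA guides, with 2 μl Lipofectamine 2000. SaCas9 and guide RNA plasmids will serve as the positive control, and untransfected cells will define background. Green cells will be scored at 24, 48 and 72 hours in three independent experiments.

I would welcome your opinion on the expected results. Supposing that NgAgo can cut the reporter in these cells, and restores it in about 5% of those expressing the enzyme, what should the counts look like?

The guides share the transfection reagent with the plasmid, so they could in principle reduce NgAgo delivery. Here they bring the total to only 0.6 μg of DNA with 2 μl of Lipofectamine 2000, about 3.3 μl per μg, which is an ordinary ratio for a 24-well plate. HEK293T cells transfect readily, and even a halving of delivery would leave the proposed activity easy to see.

Assuming roughly 50–80% of cells express the enzyme, 5% restoration predicts about 2.5–4% green cells overall, or 250–400 per 10,000 scored. Expect few at 24 hours, because expression, cutting, repair and EGFP maturation must all occur first. Counts should rise clearly by 48 hours and approach that range by 72 hours.

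Untransfected wells should stay near zero, typically around 0.1% or less for a tight reporter, while SaCas9 should give a clear positive population on a similar schedule. If NgAgo works as you suppose, its wells should stand well above background in all three experiments.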